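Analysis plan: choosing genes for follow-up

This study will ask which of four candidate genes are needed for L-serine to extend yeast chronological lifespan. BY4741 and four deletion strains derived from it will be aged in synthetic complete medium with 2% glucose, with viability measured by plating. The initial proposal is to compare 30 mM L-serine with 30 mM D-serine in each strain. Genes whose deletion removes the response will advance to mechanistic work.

A quick comparison at 30 mM could discard the very genes we want. A deletion can block the benefit of 5 mM L-serine while leaving strong extension at 30 mM. In addition, D-serine extends the parent's lifespan at 10–30 mM, so using it as the sole reference understates the response we are trying to explain. We will proceed as follows.

1. The primary dose will be 5 mM, at which L-serine is effective in the parent and D-serine is not. Every strain will have untreated, L-serine and D-serine cultures, with supplements added at inoculation.

2. Every strain will also be grown in 0.5% glucose, to show whether its lifespan can still be extended.

3. Matched 10, 20 and 30 mM doses of both isomers will form a secondary series. All conditions will be aged in triplicate alongside their untreated cultures.

4. We will calculate each culture's mean lifespan from its survival curve. For each strain and dose, we will report L minus untreated as total benefit, D minus untreated as the control's effect, and L minus D as stereospecific advantage, each with a confidence interval.

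5. Each mutant's baseline will be its own untreated cultures, because some deletions lengthen life by themselves. We will then subtract the mutant's total benefit at 5 mM from the parent's and give an interval for that loss.

6. A mutant that responds to neither L-serine nor glucose restriction will be recorded as unresolved, since it may be unable to live longer in general.

7. Extension that persists at 30 mM will be reported as a high-dose response. It will not overturn a dependence found at 5 mM.

We will advance genes whose deletion removes the benefit of 5 mM L-serine over untreated cultures while leaving lifespan extendable by glucose restriction.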